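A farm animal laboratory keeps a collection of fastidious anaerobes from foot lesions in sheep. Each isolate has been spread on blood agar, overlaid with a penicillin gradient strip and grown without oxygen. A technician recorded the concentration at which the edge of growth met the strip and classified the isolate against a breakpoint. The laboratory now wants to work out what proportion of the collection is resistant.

An isolate is counted as resistant only if its reading is high enough. For fastidious anaerobes, penicillin strip readings tend to fall below those from reference agar dilution, for reasons that remain unproven. Errors therefore mostly move resistant isolates into the susceptible group. Testing more isolates by strip just narrows the interval around a probable underestimate.

The true total has two parts, the resistance detected and the resistance missed. Let p be the fraction of the collection that is strip-resistant and confirmed by agar dilution. Provided false resistance is negligible, the strip-susceptible group makes up 1 − p. If a fraction q of that group is really resistant, then:

Resistant proportion = p + (1 − p)q.

Reporting the strip rate assumes that q is zero, and rechecking resistant isolates says nothing about q. To measure it, retest all strip-susceptible isolates, or a random sample, by agar dilution at the same breakpoint. Divide the number proving resistant by the number retested.

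The second term can be about as large as the first. Evidence on its size is sparse, however, so the laboratory needs its own q.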